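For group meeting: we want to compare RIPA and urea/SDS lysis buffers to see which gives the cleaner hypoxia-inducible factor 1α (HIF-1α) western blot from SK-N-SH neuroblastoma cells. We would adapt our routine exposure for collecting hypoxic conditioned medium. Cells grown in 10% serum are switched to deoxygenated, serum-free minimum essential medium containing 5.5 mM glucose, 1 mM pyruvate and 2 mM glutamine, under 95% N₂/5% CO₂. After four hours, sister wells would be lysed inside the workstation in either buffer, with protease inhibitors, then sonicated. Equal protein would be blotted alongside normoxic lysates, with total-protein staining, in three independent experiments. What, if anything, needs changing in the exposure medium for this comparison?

The band will reflect how much HIF-1α has accumulated by four hours and how well each buffer recovers it. Low oxygen only slows its destruction, so the cells still have to make the protein. If this medium stopped them, we could get two blank lanes and learn nothing about the buffers.

Could they run out of fuel? Under nitrogen they'll depend on glycolysis, and pyruvate and glutamine won't substitute for glucose. But we have 5.5 micromoles of glucose per milliliter. If I assume a million cells in two milliliters, using a generous micromole an hour, they'd consume four of the eleven available. That should sustain translation, and the medium supplies essential amino acids and glutamine. Lactate will build up, but normally buffered MEM under 5% CO₂ should cope over so short an exposure.

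Then there's serum withdrawal. Losing growth factors can reduce HIF-1α synthesis, so the band might be somewhat weaker. But these cells are in 10% serum until the switch, and stabilization by low oxygen doesn't require serum. Any reduction would be shared by the sister wells, as would any effect of pyruvate on stability. Adding serum back would also bring albumin carryover, which hardly helps us get a clean blot.

Could we lose the protein at harvest, or admire the wrong band? Reoxygenation destroys HIF-1α within minutes, but we're lysing inside the workstation with inhibitors. Starting with deoxygenated medium also means we aren't spending much of the exposure waiting for oxygen to leave. The normoxic lysates help distinguish an induced band from constitutive cross-reactivity, and total-protein staining covers loading. If one buffer extracts nuclear protein better, that's part of what we want to find out.

I'd leave the exposure medium as it is and run the comparison as planned.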